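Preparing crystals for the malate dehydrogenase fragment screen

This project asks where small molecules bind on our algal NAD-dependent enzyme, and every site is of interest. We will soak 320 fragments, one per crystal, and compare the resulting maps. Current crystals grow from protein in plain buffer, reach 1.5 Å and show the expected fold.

1. Grow new crystals with saturating NAD, starting at 5 mM in the protein stock. Even sharply diffracting apo crystals can have mobile cofactor loops that flood PanDDA with false events.
2. Accept the blocked NAD pocket, because leaving it empty can obscure hits everywhere else.
3. Inspect a mock-soaked crystal, since cofactor can wash out. Add NAD to the soak if its density weakens.
4. Analyze about 40 solvent-only crystals and several fragment soaks first. Support for this practice is narrow, so confirm that the loops are quiet before spending the library.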